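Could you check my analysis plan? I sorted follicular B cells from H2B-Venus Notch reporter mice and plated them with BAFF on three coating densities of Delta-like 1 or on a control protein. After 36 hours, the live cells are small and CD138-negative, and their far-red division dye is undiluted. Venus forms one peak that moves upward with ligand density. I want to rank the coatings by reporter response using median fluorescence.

Median fluorescence is suitable here. Venus becomes a misleading guide to Notch history when B cells head toward plasma cell fate, since more differentiated cells are more often dim even after the same number of divisions. It also misleads in marginal zone samples, where about half the cells start dim despite high Hes1. Your cells are follicular, undivided and CD138-negative, and resting follicular cells retain the reporter.

Gate on live single cells and acquire every sample with the same settings. Take the Venus median for each well and subtract the median of reporter-negative follicular cells. Average replicate wells within each mouse, then subtract that mouse's value on control protein to obtain the ligand-dependent increase. Plot this increase against coating density, with mice as the biological replicates, and rank the coatings accordingly.

Because each histogram has one peak, its median describes the population well. You do not need a division correction or separate founder cultures. Describe the result as reporter accumulated over 36 hours, since a stable histone fusion sums activity over time.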